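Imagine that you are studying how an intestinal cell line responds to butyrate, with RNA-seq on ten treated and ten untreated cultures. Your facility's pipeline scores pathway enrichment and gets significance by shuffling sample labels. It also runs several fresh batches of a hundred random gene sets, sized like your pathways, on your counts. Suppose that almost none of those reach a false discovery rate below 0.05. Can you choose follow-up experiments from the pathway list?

Yes, you can, and I want you to see which fact earns you that answer.

Remember when gene set enrichment analysis goes wrong with shuffled samples. Simulate counts with very little variation between replicates, a dispersion of 0.01 or under, and sprinkle changed genes around at random. With its default signal-to-noise score, the analysis hands you many supposedly enriched sets. It does so even with lots of replicates, so your ten cultures per group would not settle the matter. Real cell lines are usually more variable than that, and we don't know that it happens in them, which is why we look.

Now, what did the pipeline do? It tried random sets of the right sizes, on your own counts, with the same settings, several times over. If this analysis were rewarding sets for an ordinary helping of changed genes, those sets would light up. In our example they stay dark.

Shuffling samples also preserves the correlations between genes, which you would lose by shuffling genes. So keep the facility's analysis, and pick your butyrate experiments from its list.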